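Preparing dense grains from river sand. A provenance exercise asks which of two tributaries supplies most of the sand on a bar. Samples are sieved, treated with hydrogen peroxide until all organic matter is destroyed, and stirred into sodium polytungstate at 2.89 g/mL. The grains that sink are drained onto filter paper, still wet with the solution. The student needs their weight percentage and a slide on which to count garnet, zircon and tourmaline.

Wash these grains thoroughly in the usual way. Rinsing after a sodium-based separation causes trouble when a soil's heavy fraction is destined for a carbon or nitrogen budget, since organic matter escapes from the sodium-saturated minerals as the salt concentration falls. Here the peroxide has already removed the organic matter, and the quantities sought belong to insoluble sand grains. Salt left behind would only add false weight, cement the grains together and obscure them under the microscope.

Flush the filter several times with warm deionised water, making sure that no grains wash over the rim. Save the early rinses so that the polytungstate can be reclaimed. Continue until a drop of filtrate evaporated on a slide leaves no crust. Treat the floating grains likewise if they are to be weighed.

Dry the clean concentrate, let it cool and weigh it. The heavy mineral percentage is 100 × clean concentrate mass / dry mass of sand placed in the liquid. Mount a representative split, count the grains, and compare the mineral proportions with those from each tributary.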